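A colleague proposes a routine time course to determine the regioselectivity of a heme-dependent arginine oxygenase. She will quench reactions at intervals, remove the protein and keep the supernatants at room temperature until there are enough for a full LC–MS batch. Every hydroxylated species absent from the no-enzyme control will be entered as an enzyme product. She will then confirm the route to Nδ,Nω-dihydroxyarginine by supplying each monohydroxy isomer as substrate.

The weak point is the wait for a full batch. Under those conditions, dihydroxyarginine disappears within a week and the total monohydroxy signal increases, presumably through nonenzymatic breakdown. Her stored samples would underreport the second hydroxylation.

Neither safeguard addresses this. The control holds no dihydroxy product that could decay, and feeding an isomer tests whether the enzyme uses it without showing that the enzyme makes it.

She should split one fresh, protein-free supernatant among sealed replicate vials containing internal standard. These should be measured straight away, after a wait equal to the incubation and after a week at room temperature. Fragment ions matched to synthetic standards will distinguish the coeluting Nδ and Nω isomers. The middle measurement is the critical one, since an isomer that accumulates quickly enough to explain its starting level, while dihydroxyarginine drops, probably derives from that product. Slower growth calls for a search for direct formation early in the reaction.

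The plan should go ahead with this test added and with prompt, evenly timed injections replacing the batch.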